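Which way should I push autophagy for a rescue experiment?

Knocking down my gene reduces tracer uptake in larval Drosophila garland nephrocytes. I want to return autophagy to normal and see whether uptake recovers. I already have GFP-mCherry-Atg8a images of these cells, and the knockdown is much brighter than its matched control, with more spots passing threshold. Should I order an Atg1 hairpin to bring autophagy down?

Hold the order, because your cells may need more autophagy. Garland nephrocytes apparently consume this reporter too fast for spots or mCherry to be reliable, and they brighten when autophagy is blocked. Measure background-subtracted GFP across whole cells imaged identically, average per larva, and divide by the control larvae's mean. Below one suggests increased autophagy. Above one suggests a deficit, which would favor trying induction for your rescue. Not every lab sees this pattern, so first check that Tor RNAi dims your cells and Atg5 RNAi makes them brighter.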